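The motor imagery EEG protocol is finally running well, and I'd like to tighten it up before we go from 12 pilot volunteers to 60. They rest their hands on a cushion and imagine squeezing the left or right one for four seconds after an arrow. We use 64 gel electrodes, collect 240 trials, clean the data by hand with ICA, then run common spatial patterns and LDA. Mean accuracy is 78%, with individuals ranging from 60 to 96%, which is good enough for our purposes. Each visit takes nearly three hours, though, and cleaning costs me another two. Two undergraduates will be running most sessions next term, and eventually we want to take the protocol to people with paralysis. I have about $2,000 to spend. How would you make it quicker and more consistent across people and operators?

I'd cut to about 16 gel electrodes around C3, Cz and C4, and replace manual ICA with a fixed script: 8 to 30 Hz filtering, automatic trial rejection, then CSP and shrinkage LDA. Test this on your pilots, also trying just the first 160 trials, fitting CSP within each training fold. If accuracy holds within a few points, expect roughly 90-minute visits.

Spend the money on spare caps and forearm EMG, because slight real squeezes can inflate accuracy and may not transfer to people with paralysis. The smallest can pass a rejection threshold, so have the script check whether EMG alone predicts the hand in each person's accepted trials.

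Give the undergraduates a checklist, an impedance target and three supervised sessions each. Script the instructions, having volunteers squeeze for real, then imagine the feeling rather than the sight. Asking people to arrive with clean, dry hair also speeds up gelling.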